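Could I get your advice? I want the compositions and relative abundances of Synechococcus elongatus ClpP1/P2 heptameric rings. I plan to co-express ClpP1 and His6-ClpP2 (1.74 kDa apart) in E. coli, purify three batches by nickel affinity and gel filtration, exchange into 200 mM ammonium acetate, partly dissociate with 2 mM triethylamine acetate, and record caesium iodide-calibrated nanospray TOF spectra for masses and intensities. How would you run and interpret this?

Let's draw the mass ladder first. A ring weighs seven times the ClpP1 mass plus 1.74 kDa for each tagged ClpP2 it contains. At roughly 20–25 charges, neighbouring compositions are 70–90 m/z apart, which a well-desolvated TOF spectrum should resolve. Fitting several charge states will distinguish any overlapping series.

Could partial dissociation favour one composition? To turn a true 2:1 mixture into an apparent 1:1, we would need a twofold difference in release or survival. That seems unlikely for closely related rings exposed to just 2 mM triethylamine acetate in 200 mM ammonium acetate. Each tetradecamer that splits releases both its rings, and substantial ring destruction should produce monomers or smaller oligomers. We can check for a selectively dissociating subpopulation by comparing the average ring composition with that of the intact complex.

Could intensities misrepresent abundance? Transmission and detection can differ considerably between heptamers and tetradecamers, but neighbouring heptamers differ by only about 1% in mass and should carry similar charges. Their response differences should be small.

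So we can proceed as planned. We first measure denatured subunit masses to account for processing, then record the intact complex without additive. Next we add triethylamine acetate and acquire with gentle source settings, keeping collision energy below the point where subunits are ejected. A short series, perhaps 1–4 mM additive and a few-fold range of protein concentration, should change the heptamer yield while leaving the proportions much the same.

For each batch, we assign compositions from the ladder, sum peak areas across all charge states of each ring, and divide by the total heptamer signal. We can report the masses as firm composition assignments and those fractions as good approximate ring abundances in the purified recombinant complex.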